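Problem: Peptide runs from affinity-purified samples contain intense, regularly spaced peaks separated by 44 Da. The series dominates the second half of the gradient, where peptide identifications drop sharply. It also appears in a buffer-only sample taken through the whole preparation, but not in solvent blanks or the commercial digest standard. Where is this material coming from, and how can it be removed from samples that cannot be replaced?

This is polyethylene glycol or a PEG-based detergent introduced during preparation, since the clean blanks and standard clear the LC-MS. Residual Triton, NP-40 or Tween from lysis, wash or bead storage buffers is likeliest, followed by contaminated stocks, detergent-washed glassware or leaching plastics.

Ordinary C18 desalting retains these polymers with the peptides, so rescue the samples by strong cation exchange:

1. Test recovery first using digest standard spiked into the contaminated blank.
2. Acidify to pH below 3 and load onto SCX tips, desalting beforehand if salty.
3. Wash generously with 0.1% formic acid in 20 to 30% acetonitrile. The neutral polymer passes through while peptides stay bound.
4. Elute with 5% ammonium hydroxide in 50 to 80% acetonitrile, dry and redissolve.
5. Process part of one real sample before the rest, keeping all flow-throughs.

If polymer persists, try peptide SP3 cleanup on carboxylate beads, binding at 95% acetonitrile or above.

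To locate the source, run blanks entering the preparation at successive steps, injecting them diluted and last in the queue. In future purifications, finish with at least three detergent-free washes and move the beads to a fresh tube before digestion.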